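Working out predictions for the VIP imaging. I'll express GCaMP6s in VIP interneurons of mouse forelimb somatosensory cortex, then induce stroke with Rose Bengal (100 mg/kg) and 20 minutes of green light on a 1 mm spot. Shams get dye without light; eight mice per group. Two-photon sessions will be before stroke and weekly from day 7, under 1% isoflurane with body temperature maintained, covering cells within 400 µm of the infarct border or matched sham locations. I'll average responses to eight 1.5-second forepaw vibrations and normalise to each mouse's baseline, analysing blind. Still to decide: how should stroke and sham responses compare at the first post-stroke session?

The prediction depends on what drives surviving VIP cells a week after the lesion. Their forepaw responses rely on local excitatory, thalamic and neuromodulatory input. An infarct in forelimb cortex removes part of that circuit, while the adjacent tissue loses synapses and experiences increased tonic inhibition. Disinhibition could enhance some cells, but substantial remapping generally takes weeks, so lost drive should dominate within 400 µm of the border at day 7.

Isoflurane dampens VIP activity and could conceal a difference if responses were already near the detection floor. At 1%, however, forepaw stimulation can still evoke cortical responses, and a 1.5-second vibration suits the slow, sensitive GCaMP6s signal. The same anaesthesia applies to baselines and shams, so it mainly limits the conclusion to the lightly anaesthetised state.

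Swelling and poorer optical clarity could also mimic weaker responses. Oedema is usually subsiding by day 7, and ΔF/F largely cancels simple dimming. A large artefact would require substantial background contamination or loss of visible cells, which should be apparent in the images. Restricting comparisons to clearly identifiable surviving cells keeps cell loss separate from reduced responsiveness.

At the first post-stroke session, forepaw-evoked VIP responses should therefore be clearly weaker in stroke mice than in shams. Stroke values should fall below their own baseline, with smaller average amplitudes and probably fewer responsive cells and trials, while shams remain near 100%. Partial recovery may follow over later weeks, although the size of the initial drop must be measured.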